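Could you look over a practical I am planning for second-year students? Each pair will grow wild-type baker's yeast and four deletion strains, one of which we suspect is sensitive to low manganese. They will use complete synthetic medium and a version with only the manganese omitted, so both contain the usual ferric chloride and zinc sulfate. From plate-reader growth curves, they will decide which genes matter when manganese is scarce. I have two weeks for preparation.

Start by adding a medium that lacks iron and zinc as well as manganese. The Staphylococcus aureus ΔrsaC mutant grows poorly in such a medium, but 1 µM iron reverses the defect with no manganese supplied. My own guess is that iron takes manganese's place in enzymes that accept either. Yeast may behave differently, so use your two weeks to find out whether ferric chloride would lead the class to dismiss a relevant gene.

1. Prepare the synthetic base without the three metals. If you use Chelex to remove traces, restore magnesium, calcium and the recipe's other trace metals afterward.

2. Preculture wild type and your suspected mutant overnight in this base, then dilute 1:100. Check that wild type grows enough to allow a comparison.

3. Grow both in the base alone, with 1 µM manganese, with 1 µM iron, with 1 µM zinc, and in your original dropout. Compare mutant with wild type within each medium.

4. Look for a defect that manganese rescues and that also shrinks with iron or in the original dropout. If you find it, build the practical on the iron-free base. If the defect persists in the original dropout, that medium is fine for this strain, but the other three still need an iron-free test.

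5. Tell students to keep manganese-rescued candidates even when iron rescues them too. Explain that poor growth in a base missing three metals does not establish which one matters.

6. For a follow-up project, restrict metals with calprotectin in defined medium, since rich broth can erase a defect. Ask whether deleting the manganese importers worsens the defect, judged against the importer-deficient parent, and look for a stronger manganese-starvation reporter signal. Normal cellular manganese would not exclude a candidate.

Order iron-free ingredients now, and give every pair the base and three add-backs alongside your two planned media.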